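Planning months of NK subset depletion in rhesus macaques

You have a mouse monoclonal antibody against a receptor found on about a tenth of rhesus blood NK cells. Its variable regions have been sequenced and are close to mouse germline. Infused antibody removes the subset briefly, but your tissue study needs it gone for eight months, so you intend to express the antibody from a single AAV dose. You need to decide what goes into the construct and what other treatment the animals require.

Pilot a simple mouse-rhesus chimera without framework grafting or immunosuppression. Both precautions look necessary because anti-drug antibodies (ADA) often clear vectored HIV antibodies within weeks. However, those antibodies carry unusually heavy somatic mutation, which correlates with ADA, so they can greatly overstate your risk. Grafting can cost affinity, and immunosuppressants disturb the lymphocytes you are studying.

1. Leave the mouse variable domains unchanged.
2. Join them to rhesus constant regions, using IgG1 with the half-life-extending LS substitutions and a C-terminal heavy-chain tag.
3. Use a CMV enhancer/chicken beta-actin promoter and a furin-P2A linker between chains. Put three miR-142 target sites in the 3′ untranslated region to reduce expression in antigen-presenting cells.
4. Test native and codon-optimized versions of each chain, keep the best-expressing pair, and confirm binding.
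5. Enroll AAV9-seronegative animals whose target allotypes all bind the antibody.
6. Inject AAV9 at 3 × 10^12 genome copies/kg, divided among six intramuscular sites.
7. Follow serum antibody, ADA and target counts together. Blood targets should be nearly gone in about two weeks.

If ADA rises slightly around the second month while the cells remain absent, continue. A small response near peak expression can subside untreated.

If ADA rises, serum antibody collapses and the cells return, consider grafting or immunosuppression.

If receptor staining disappears but you doubt that the cells have gone, stain for the tag. Survivors with masked receptors should be tag-positive.

If some CD8 T cells also disappear, check whether they carry the receptor, since depletion is not confined to NK cells.

Support for this design is limited to one antibody in a few animals, and SIV infection may have softened later ADA. Confirm durability in uninfected pilot animals. Abundant targets, heavily mutated antibodies and cassettes without miR-142 sites may behave differently.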